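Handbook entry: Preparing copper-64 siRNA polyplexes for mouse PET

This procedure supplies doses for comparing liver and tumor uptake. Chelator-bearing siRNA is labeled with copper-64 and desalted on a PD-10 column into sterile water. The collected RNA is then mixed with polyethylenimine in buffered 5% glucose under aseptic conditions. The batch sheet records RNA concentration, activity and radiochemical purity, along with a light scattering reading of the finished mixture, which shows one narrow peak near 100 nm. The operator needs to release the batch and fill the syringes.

Dose directly from the finished mixture. Column-induced aggregation is a concern when assembled siRNA/polycation particles are desalted into PBS, in which case the pool needs 0.22 µm filtration and a fresh assay. Here, only free RNA touches the resin, and the particles form afterward in glucose.

1. Review the size record for a single population with a polydispersity index below about 0.3. It describes the injected material because no purification follows it.
2. Review the radiochemical purity, because free copper has its own organ distribution.
3. Divide the RNA mass added by the final mixture volume. Use the amount measured after desalting, since some RNA is lost on the column.
4. Multiply the dose per kilogram by body mass and divide by that concentration to obtain each animal's volume.
5. Confirm that the volume is permitted and will hold enough activity at scan time, since copper-64 decays appreciably over a working day.
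6. Inject promptly and measure the residual syringe activity, so that uptake is referred to the amount actually delivered.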